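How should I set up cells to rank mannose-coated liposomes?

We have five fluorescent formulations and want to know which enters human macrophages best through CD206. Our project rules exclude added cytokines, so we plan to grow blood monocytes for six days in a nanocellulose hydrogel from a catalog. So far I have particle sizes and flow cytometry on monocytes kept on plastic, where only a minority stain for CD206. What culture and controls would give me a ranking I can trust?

Best answer: Your ranking depends on having plenty of receptor-bearing cells, so buy phosphorylated cellulose nanofibrils. Catalog "anionic" gel is usually carboxylated, and even at similar stiffness and substitution it can halve your target population. Expect roughly four-fifths of cells to be CD206-positive with phosphate, two-fifths with carboxylate and a quarter with sulfate. With few positive cells, nonspecific uptake can obscure the differences between your liposomes.

1. Obtain 0.5% (w/v) phosphorylated wood nanofibrils with about 0.84 mmol/g phosphate, and autoclave them at 121°C for 15 minutes.
2. Using a positive-displacement pipette, mix 50 µL of 10× PBS into 950 µL of gel.
3. Fold in 50 µL of concentrated monocytes. These small additions keep the solids near 0.45%. Choose the cell density in a pilot.
4. Dispense 40–50 µL per well of a 96-well plate. Overlay to 200 µL total with serum-free MammoCult containing 10% proliferation supplement, glutamine, antimicrobials and 4 µg/mL heparin.
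5. Add 100 µL of medium on day three.
6. On day six, measure viability, the CD206-positive fraction and staining intensity. Compare each donor with their own unstimulated cells and, in separate validation wells if permitted, M-CSF/IL-4-treated cells. Do not judge survival by ATP alone, since it can fall without extra death.
7. Test each liposome with and without a competitor such as excess mannan, alongside uncoated liposomes. Rank the formulations within each donor by the uptake that the competitor removes. Staining alone does not prove entry through the receptor, and a blocking antibody helps distinguish CD206 from other lectins.

The evidence for this culture rests on few donors and one phosphorylated material, so check each new supply. Also expect cells that lack CD163 and release more IL-1β than cells on plastic. Your ranking may therefore need confirming in conventional M2a macrophages.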